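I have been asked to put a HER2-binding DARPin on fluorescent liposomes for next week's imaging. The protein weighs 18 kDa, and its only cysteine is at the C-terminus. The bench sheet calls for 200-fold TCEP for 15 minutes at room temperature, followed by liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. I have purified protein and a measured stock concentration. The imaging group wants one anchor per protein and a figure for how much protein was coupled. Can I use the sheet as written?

My first question is how many thiols this protein can offer after reduction. With a nanobody, these settings would worry me. That much TCEP can apparently open its buried disulfide, and a surface rich in maleimide can then catch three cysteines where only one was intended.

This DARPin, though, has one cysteine altogether, so there is no internal disulfide to open. Two copies may be joined through their tails, and reducing that bond just returns two monomers with one thiol each. Shortening the reduction or cutting the maleimide would solve nothing here. I will follow the sheet.

1. I will reduce with 200-fold TCEP for 15 minutes at room temperature, saving some free protein as a gel reference.
2. I will spin desalt, because leftover TCEP can consume maleimide, and move on promptly before the thiols reoxidize.
3. I will mix the protein with fresh 8 mol% liposomes at pH 7.4, allowing 2 hours at room temperature and then a night at 4 °C.
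4. I will quench with a 100-fold excess of cysteine over maleimide.
5. I will run an aliquot on SDS-PAGE beside the reference. It must be taken before dialysis, since removing free protein would flatter the yield.
6. I will dialyze the rest through a membrane that passes free DARPin, then check binding on HER2-positive and HER2-negative cells, including competition with the free protein.

The conjugate should weigh 18 + 3 = 21 kDa, although a gel will only approximate that. The figure I owe the imaging group is the conjugate band intensity divided by the sum of the conjugate and free bands. If much protein remains free, I will check for reoxidized thiol or hydrolyzed maleimide. I can start tomorrow with the recipe unchanged.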